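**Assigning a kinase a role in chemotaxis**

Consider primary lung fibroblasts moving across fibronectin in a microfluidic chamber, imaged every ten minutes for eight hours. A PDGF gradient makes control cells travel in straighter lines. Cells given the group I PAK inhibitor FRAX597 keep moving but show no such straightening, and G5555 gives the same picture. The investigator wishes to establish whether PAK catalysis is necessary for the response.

An inhibited enzyme can still bind its partners. In fibroblasts, inactive PAK is thought to accumulate as a scaffold, provoking enough PI3K signalling to obscure an external cue. A second inhibitor would do likewise and therefore cannot settle the matter.

Because findings differ among laboratories and cell types, first measure the drug's effect on phospho-AKT relative to total AKT, cell area and cortactin rings, counting at least 100 cells per replicate.

The essential control is PI3K co-inhibition. Pretreat chambers for an hour with vehicle, PAK inhibitor, 10 µM LY294002 or both, and record each with and without a gradient. For tracks of equal duration, calculate:

P = net displacement / path length

Response = P(gradient) − P(no gradient)

Interpretation requires that cells still respond in LY294002 alone, and that the combination suppresses excess signalling while keeping PAK inhibited. A restored response then shows that persistence can rise without PAK catalysis when PI3K is restrained. A response still below that in LY294002 alone favours a direct requirement, although it falls short of proof. Speed and gradient alignment need separate analysis.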